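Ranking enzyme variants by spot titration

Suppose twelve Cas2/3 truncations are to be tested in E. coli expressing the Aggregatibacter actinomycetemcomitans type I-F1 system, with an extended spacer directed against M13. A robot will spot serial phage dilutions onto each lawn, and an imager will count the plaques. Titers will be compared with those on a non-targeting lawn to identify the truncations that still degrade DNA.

Every targeting lawn in this design contains a Cascade that can bind M13. In this system, that is enough to suppress plaques without Cas2/3, with extended spacers as well as normal ones. The imager can therefore record protection for a completely inactive truncation. The non-targeting lawn cannot reveal the error, since it lacks both binding and degradation.

Change the readout to transformation with a multicopy plasmid, and let the imager count colonies. Alongside the truncations, prepare Cascade with empty vector and Cascade with full-length Cas2/3. Keep the host, crRNA and induction identical, and transform every strain in triplicate with target and non-target pUC19. Interference is the number of non-target colonies per microgram divided by the number of target colonies per microgram.

Cascade alone has a marked partial effect here too, but efficient interference requires the complete system. The interval between the two reference strains is thus the measuring range, and it must be clearly wider than the replicate scatter. Place each truncation in that interval, and call it functional only if it interferes more than Cascade alone.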